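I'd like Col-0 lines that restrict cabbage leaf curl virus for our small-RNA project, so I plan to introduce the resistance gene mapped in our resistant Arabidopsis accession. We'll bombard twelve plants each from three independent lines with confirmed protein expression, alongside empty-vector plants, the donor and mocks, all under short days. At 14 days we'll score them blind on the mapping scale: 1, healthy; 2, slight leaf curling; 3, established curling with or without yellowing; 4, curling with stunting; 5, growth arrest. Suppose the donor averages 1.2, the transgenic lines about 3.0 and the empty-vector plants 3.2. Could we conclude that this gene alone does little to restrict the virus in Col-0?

The proposed conclusion concerns restriction of the virus, while the measurement is a symptom score, so the question is how well one stands in for the other. Several ordinary explanations for a negative result are already covered. Three independent lines with confirmed protein make silencing or an unlucky insertion site unlikely. Empty-vector plants averaging 3.2 show that inoculation worked, mocks account for bombardment injury, and blind scoring limits bias. Twelve plants per line should reveal any shift approaching the donor's score.

The donor's 1.2 shows that the scale detects the full resistance of that accession. It does not show that the scale detects substantial but incomplete restriction in Col-0, which is what a single transferred gene might provide. Both Col-0 groups sit near category 3, which includes established curling with or without yellowing. A curled, green plant and a curled, heavily chlorotic plant thus receive the same score, although chlorosis is a prominent part of this disease in Col-0. The gene could remove that symptom altogether and barely move the average.

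Nor does curling track viral abundance proportionally. Geminiviruses disturb leaf development, and a reduced infection may still be enough to deform young leaves. Plants carrying severalfold less viral DNA could plausibly remain in category 3 at 14 days. The scale's usefulness in mapping does not resolve this, since separating resistant from susceptible segregants requires no such proportionality.

The scores would show that the gene alone does not reproduce the donor's near freedom from symptoms, but reading them as little restriction carries a real risk of discarding useful lines. Viral DNA should be measured by qPCR, normalized to a host gene, in equivalent newly emerged, unbombarded leaves from the same plants at 14 days. Only if the transgenic loads are also close to those of the empty-vector plants would the conclusion be justified under these conditions.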